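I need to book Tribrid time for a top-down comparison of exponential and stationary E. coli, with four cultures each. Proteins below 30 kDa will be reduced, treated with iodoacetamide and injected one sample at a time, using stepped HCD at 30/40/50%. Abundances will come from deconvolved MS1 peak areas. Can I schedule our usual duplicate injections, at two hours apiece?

The booking depends on how many identifications become measurements, and I have just one fragmentation scan. If a shared setting favors identity over quantity, usable results can lag far behind the identification count. Intact iodoTMT proteoforms behave that way: these energies may yield six reporters for only a quarter of cysteine-containing identifications, and separate 25% CID and 80% HCD scans raise that to just 60% or so.

That problem requires the quantitative signal to be made in the collision cell. Mine is recorded before fragmentation, and iodoacetamide simply caps the thiols. With no reporter to release, HCD only has to sequence, which these energies do well.

I'll keep the method and book sixteen injections in randomized order, making 32 hours plus the normal blanks and standards.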